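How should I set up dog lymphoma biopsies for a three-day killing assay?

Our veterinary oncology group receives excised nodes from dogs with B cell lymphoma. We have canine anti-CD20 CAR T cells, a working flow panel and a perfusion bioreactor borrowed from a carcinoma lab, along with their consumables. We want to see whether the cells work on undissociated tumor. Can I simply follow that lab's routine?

Change the mount if they use collagen sponges. Lymphoid tissue sheds its lymphocytes out of those and loses viability, so your targets could vanish without any treatment.

Pour 300 µL of 0.5% agarose at 40 °C around four 3 mm biopsy cubes. When firm, seat the block between the adaptors, add 10 mL of medium, and alternate 3 mL infusions and withdrawals at 1 mL/min, five seconds apart.

After 24 hours, put CFSE-labeled effectors into the circulation. For 1:1, multiply total tissue cells by the B cell fraction, measuring both for each dog. You might expect such small pores to shut T cells out, but human CAR T cells reach embedded tissue in low numbers and measurably reduce B cells in about two days. Harvest at that point, compare live B cells with tissue given untransduced cells, and look for CFSE inside sections.

The method rests on limited human work and may not carry over to dogs. Split your first node between agarose and sponges, then compare viability and the share of cells remaining in the tissue.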